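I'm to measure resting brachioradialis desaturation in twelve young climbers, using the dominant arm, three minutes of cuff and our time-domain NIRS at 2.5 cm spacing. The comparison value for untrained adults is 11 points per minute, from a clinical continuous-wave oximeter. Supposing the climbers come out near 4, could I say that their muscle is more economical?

My yardstick and my data would come from different kinds of equipment. A figure obtained in one setting tends to predict that setting wherever it's used. Worm biologists meet this when they time nuclei along the gonad at an average of one row per hour, and overestimate progress through the slow later region.

My imported 11 would likewise be too fast, and I'd credit climbing with a difference between machines, possibly arising from their algorithms or the tissue they sample.

Slope depends strongly on the instrument. The limited evidence makes 4 points per minute, ending near 58%, ordinary for time-domain readings here, so I couldn't claim economy. I'll recruit untrained controls for the same device, muscle and spacing, record fat thickness, confirm pulse loss, and compare first-minute slopes.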